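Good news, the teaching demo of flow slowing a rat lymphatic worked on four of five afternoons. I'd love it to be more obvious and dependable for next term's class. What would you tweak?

Four out of five is already good for this preparation, so I would keep the method and add a spare vessel. Dissect two or three segments that morning, hold the extras cold, and test the mounted one an hour before class so that you have time to swap it.

To make the effect obvious, start with brisk pumping at 37 °C and 3 to 5 cmH₂O, then use one large flow step. From 5 cmH₂O at both ends, for example, go to 7.5 at the inlet and 2.5 at the outlet. Keeping the mean constant stops extra stretch from speeding the vessel up and masking the effect. Show three minutes each of baseline, flow and recovery, with the live diameter trace projected beside the image, and have the students count contractions.

Use wide, well-matched pipettes, check that the valves point downstream, and flush out every bubble, since air damages the endothelium that senses flow. Warming the perfusate beforehand helps keep bubbles from forming.

If you use mesenteric vessels, cut two-valve segments, since longer ones often barely slow, probably because they get less shear. For a longer segment, rehearse with 1 mM L-arginine, the nitric oxide precursor, in the perfusate, and tell the class that it enhances the response. For something more dramatic, rat thoracic duct is more flow-sensitive and often stops altogether, though the dissection takes practice. Either way, keep a video of a good run ready for the occasional afternoon when nothing cooperates.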